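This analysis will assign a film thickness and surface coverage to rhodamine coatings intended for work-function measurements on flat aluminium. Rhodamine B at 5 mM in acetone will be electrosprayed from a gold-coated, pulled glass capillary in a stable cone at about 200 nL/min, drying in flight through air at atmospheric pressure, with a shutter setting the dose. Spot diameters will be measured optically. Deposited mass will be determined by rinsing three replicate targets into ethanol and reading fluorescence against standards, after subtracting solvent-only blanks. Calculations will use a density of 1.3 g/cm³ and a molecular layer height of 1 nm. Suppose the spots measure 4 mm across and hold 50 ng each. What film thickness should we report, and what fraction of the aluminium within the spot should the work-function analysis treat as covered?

Report about 3 nm as a mass-equivalent thickness only, and expect much of the aluminium, probably most, to remain bare.

Spreading 50 ng over 0.126 cm² would give three molecular layers, but the dye will not arrive as separate molecules. At 5 mM, a droplet roughly 300 nm across holds about 40,000 molecules and dries to a particle of roughly 40 nm, which cannot spread on landing. Such particles would cover roughly 10% of the spot. Even if droplet fission reduced them to 10 nm, coverage would be only about 40%.

We will therefore measure coverage by AFM or SEM and interpret the work function as that of a mixed dye and oxidised aluminium surface.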